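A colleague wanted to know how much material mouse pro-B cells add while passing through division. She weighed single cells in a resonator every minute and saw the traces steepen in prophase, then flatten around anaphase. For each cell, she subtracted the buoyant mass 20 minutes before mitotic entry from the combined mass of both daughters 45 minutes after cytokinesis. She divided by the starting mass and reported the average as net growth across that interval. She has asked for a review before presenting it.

Her calculation is sound. A steep prophase trace can mislead when its slope is read as biosynthesis, because cells swell after mitotic entry and the accompanying solutes may add weight. Making that claim would require repeating the measurement with swelling blocked and showing that the blocker spared translation.

Her two measurements, however, lie on either side of the whole episode. The first precedes the swelling, and the second comes well after the cells shrink back in anaphase. The temporary load is present in neither, so it does not enter the difference. An inhibitor experiment is unnecessary for this question.

She should keep her formula, which is the summed daughter mass minus the starting mass, divided by the starting mass. Averaging a few readings around each endpoint will reduce noise, and she should confirm that both daughters were captured in every case. She can then present the mean with a confidence interval and the elapsed time, labelled as net buoyant mass gained from late G2 to early G1.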